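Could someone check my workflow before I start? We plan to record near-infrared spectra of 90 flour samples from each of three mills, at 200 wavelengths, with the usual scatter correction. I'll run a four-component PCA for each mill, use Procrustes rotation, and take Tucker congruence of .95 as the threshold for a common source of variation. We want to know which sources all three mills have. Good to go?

Best answer: Look at the stage where three decompositions, each made without reference to the others, are expected to coincide. A decomposition fits the peculiarities of its sample along with the signal, and rotating it afterwards can still leave general and local patterns blended.

For you, a moisture pattern present in every mill might emerge mixed with one mill's particle-size variation. Its congruence would drop, and you would wrongly call it local. I can't say how large the drop would be for spectra, but with smaller sets of variables, perfectly shared components often fail .95 even at maximal congruence. A .89 wouldn't rule out sharing.

I'd change that stage. Standardize within mills and fit a simultaneous component model in which some loadings must be identical across mills and the others belong to each mill. Try every split of your four components, and favour sharing wherever the constraint barely reduces explained variance. This method is unproven for three groups and 200 variables, so first simulate spectra at your noise level, some with known common components and some with none. It should recover both arrangements before you trust it on flour.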